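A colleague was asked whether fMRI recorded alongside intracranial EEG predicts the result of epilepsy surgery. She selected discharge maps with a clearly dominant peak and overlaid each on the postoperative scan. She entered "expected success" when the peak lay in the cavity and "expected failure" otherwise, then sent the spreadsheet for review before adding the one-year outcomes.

The failure column needs splitting. Keep that label only where surgery removed no significant cluster. Where it took a weaker cluster, or just the edge of the main one, write "indeterminate" and report those maps outside the main comparison.

Patients often fare well after losing a weaker cluster, possibly because signal loss around contacts disguised the true focus. Forcing partial cases into two columns can drag negative predictive value from very high to roughly 60%.

This rests on limited data, with mixed findings elsewhere, so compare both scorings once your outcomes arrive.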